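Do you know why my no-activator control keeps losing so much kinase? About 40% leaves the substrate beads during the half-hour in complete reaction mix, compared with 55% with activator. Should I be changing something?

Yes, shorten the incubation first. Most likely the kinase releases at a basal rate with ATP, and half an hour lets the control catch up with an activated reaction that may have finished within minutes.

Sample both reactions at 0, 1, 2, 5, 10 and 30 minutes. Alongside them, run beads without ATP, and blot the supernatants for both kinase and substrate to separate these causes:

1. If loss requires ATP, it is probably basal turnover, with the kinase phosphorylating the substrate and letting go. Use an earlier time point and try 16 to 25°C. If release is very fast, the kinase may have lost bound ADP during washing, letting ATP bypass a slow step. Try preloading with 10 µM ADP and 10 mM MgCl2 for 10 to 15 minutes, then adding 100 µM ATP. This should widen the gap only if your activator speeds ADP departure. Also test a more stringent wash for copurifying activator.
2. If kinase leaves without ATP, the complex is dissociating or some kinase is loosely stuck to the beads. Prewash at reaction temperature in mix lacking ATP and activator, match the salt to your binding buffer, and check binding to substrate-free beads.
3. If substrate leaves too, it is leaching from the resin. Check for components that disturb the tag, such as DTT or EDTA with nickel beads, or couple it covalently.

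Separate the beads quickly and mix all tubes identically. Compare initial rates, choosing a window where the control loses under about 10 to 15%. If the curves stay close even at early times, titrate a fresh batch of activator.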